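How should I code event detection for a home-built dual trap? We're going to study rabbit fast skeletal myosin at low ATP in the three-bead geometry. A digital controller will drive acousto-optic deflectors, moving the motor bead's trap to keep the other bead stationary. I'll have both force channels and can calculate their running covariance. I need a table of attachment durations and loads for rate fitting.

Write it in two passes, with covariance proposing events and force checking the breaks between them. Covariance alone can mistake a rise of a few milliseconds for the end of an attachment, even when you demand a complete return to the unbound level. Any head that was still bound then gets too short a duration and a baseline measured under tension.

The rises are known from human β-cardiac heavy meromyosin on one isometric feedback rig, and remain unexplained. Treat them as a possibility on yours, and this recipe as an unproven starting point.

1. Compute covariance with a window W of 8–15 ms, and model 30 s of values as two Gaussians.
2. Find complete unbound-bound-unbound passages. Timestamp them where they cross the threshold that best divides the two populations. Keep every candidate for now.
3. Align clear detachments, grouped by load, to see how quickly motor-bead force decays. Get a baseline band from adjacent unbound data.
4. Plot gaps below 2W against those decays. Your motor and controller may need another limit, so set it from your own relaxation and rebinding times. Flag gaps near zero load as undecidable.
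5. Combine neighbors only when the gap is under the limit, force never enters the band, and force lingers beyond the reference decay. Combining true rebindings would exaggerate durations.
6. Delete events below 2W. Doing this earlier throws away pieces you might need to combine.
7. Calculate load as mean motor-bead force from start + 2 ms to final end − 2 ms, minus baseline at end + 4 ms. Use step 3 to verify that 4 ms is long enough.
8. Fit the combined and uncombined tables, and report the fraction combined.

If short gaps don't occur, decay like real detachments or scarcely alter the rates, one pass is enough. If they're too quick to judge, give both fits or speed up the loop. Where force lingers, use the combined table.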